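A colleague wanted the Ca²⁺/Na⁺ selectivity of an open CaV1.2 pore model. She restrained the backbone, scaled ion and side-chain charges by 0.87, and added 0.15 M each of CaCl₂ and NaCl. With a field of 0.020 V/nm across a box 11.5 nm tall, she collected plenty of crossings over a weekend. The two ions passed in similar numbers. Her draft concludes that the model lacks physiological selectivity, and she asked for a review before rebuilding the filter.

Rebuilding now could discard a good model, because these runs may understate selectivity more than tenfold. The effective voltage is the scaling factor times the field times the box height: 0.87 × 0.020 × 11.5 = 0.20 V. A simulated CaV1 pore that favors Ca²⁺ by tens to one at 100 mV can be almost unselective at 200 mV.

Selectivity depends on resident Ca²⁺ ions blocking Na⁺. An extra 100 mV supplies about 10 kJ/mol per elementary charge, which could weaken the block or help Na⁺ bypass it, although the mechanism is unsettled.

She should halve the field to 0.010 V/nm and recover events through longer runs and replicates. With only a few Ca²⁺ crossings per microsecond, and Na⁺ far rarer, that means tens of microseconds. At each voltage, she should also compare Na⁺ conductance and filter occupancy with and without Ca²⁺ to see whether the block holds. The two ratios belong in separate rows, with counts and confidence intervals. Only the low-voltage ratio should be used to judge physiological selectivity.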